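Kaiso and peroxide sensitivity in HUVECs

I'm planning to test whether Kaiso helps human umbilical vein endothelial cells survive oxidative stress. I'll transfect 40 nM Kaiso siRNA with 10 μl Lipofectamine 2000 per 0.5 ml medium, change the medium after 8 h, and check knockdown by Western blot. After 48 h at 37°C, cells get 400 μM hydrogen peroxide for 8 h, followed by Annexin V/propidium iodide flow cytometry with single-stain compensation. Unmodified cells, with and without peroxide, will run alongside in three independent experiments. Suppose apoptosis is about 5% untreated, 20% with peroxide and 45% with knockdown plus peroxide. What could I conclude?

Annexin V reports exposed phosphatidylserine, and propidium iodide reports a leaky membrane. Neither identifies what injured the cell. The 45% sample differs from the 20% sample in having less Kaiso, but also in having received siRNA and cationic lipid, so the question is whether transfection alone could supply the extra 25 percentage points.

Here it plausibly could. Ten microlitres of Lipofectamine 2000 in 0.5 ml is 20 μl/ml, roughly five to ten times a usual concentration, applied for eight hours to primary cells that are sensitive to this reagent. Changing the medium and waiting 48 hours allows some recovery, but survivors may remain stressed. Cell loss also leaves a sparser culture, which clears peroxide more slowly and receives more of it per cell. Even if Kaiso had no protective role, these cultures could show both higher baseline death and greater peroxide sensitivity. The Western blot would confirm depletion without distinguishing these explanations.

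A single siRNA at 40 nM could also affect survival through unintended targets. This is a lesser concern than the lipid dose, but it matters when attributing any remaining effect to Kaiso.

The supportable conclusion is that peroxide increases apoptosis and that transfected, peroxide-treated cells die more, with Kaiso's contribution unresolved. The lipid should first be titrated down to a dose that preserves viability and knockdown. Non-targeting siRNA and Kaiso siRNA should then be compared under identical transfection conditions, each with and without peroxide, at matched cell density and with floating cells collected. Protection by Kaiso would be supported if peroxide raises death more after knockdown than after control transfection, and if a second siRNA reproduces this or an siRNA-resistant construct reverses it. If non-targeting siRNA plus peroxide also gives about 45%, the procedure explains the result.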